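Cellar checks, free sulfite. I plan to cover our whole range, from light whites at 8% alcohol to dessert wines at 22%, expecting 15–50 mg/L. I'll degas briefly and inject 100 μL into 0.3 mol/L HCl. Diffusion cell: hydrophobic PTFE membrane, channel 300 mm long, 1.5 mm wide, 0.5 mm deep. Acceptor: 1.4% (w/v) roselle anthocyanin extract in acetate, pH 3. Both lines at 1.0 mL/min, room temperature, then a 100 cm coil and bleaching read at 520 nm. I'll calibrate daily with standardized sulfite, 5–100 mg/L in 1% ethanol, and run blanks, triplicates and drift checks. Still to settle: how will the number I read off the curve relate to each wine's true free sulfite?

The acid converts free bisulfite to SO2, which crosses the gas-filled pores of the PTFE. At pH 3 it becomes mostly bisulfite again and adds to the red flavylium form of the anthocyanins, giving a colourless adduct. Sugars, pigments and fixed acids stay on the donor side. The channel holds 225 μL, so contact lasts about 14 seconds. Transfer is incomplete, but standards share that loss, and strongly bound sulfite, such as the acetaldehyde adduct, has little time to dissociate.

Ethanol is volatile too, and the wines contain 8–22 times as much as the standards. Could enough cross to damage the reagent and mimic sulfite? It partitions from water into air roughly a hundred times less readily than SO2, and the injected plug is diluted on its way, so I'd estimate around 1% in the acceptor even for the strongest wine. Anthocyanins are routinely extracted and stored in far stronger acidified ethanol, and exposure here is probably under a minute. Degradation will be negligible. Nor should 22% ethanol flood the pores, since its surface tension, roughly 40 mN/m, is too high to wet PTFE.

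The number from the curve should therefore be a good direct estimate of each wine's free sulfite across the whole alcohol range, with no ethanol correction. As with other acidification methods, "free" includes any loosely bound sulfite released during the measurement.

I'll keep the standards in 1% ethanol, plot the blank-corrected fall in absorbance against mg/L SO2, and report the mean of each triplicate. The expected 15–50 mg/L sits comfortably inside the calibration, so wines can go in undiluted, straight after their brief degassing.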